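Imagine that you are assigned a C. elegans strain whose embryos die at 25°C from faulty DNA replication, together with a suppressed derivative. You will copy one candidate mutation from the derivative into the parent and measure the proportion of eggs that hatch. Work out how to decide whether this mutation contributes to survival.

A genuine suppressor can barely rescue at the restrictive temperature once copied into the parent. This rests on one worm allele, so check yours.

**What should follow poor hatching?** Retest slightly cooler. Half a degree can reveal rescue.

**What is the comparison?** Use the unedited parent at each temperature, since cooling may help it too. A clear advantage only when cooler means keeping a partial suppressor.

**What if both tests fail?** Revert the mutation in the derivative and compare with unreverted animals at 25°C. Keep it if rescue disappears or clearly falls. Otherwise, move on.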